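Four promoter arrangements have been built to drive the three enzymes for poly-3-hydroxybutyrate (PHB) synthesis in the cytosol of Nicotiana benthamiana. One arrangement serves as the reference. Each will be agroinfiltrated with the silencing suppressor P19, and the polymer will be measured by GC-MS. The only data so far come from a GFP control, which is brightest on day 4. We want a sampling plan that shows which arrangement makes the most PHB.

Fluorescence tracks the protein present now, whereas polymer records all synthesis so far. Ignoring breakdown and leaf growth, PHB at time t is P(t) = ∫₀ᵗ r(s) ds, where r is the synthesis rate. P therefore keeps rising after expression peaks. In the cytosol r is small, so at days 3–5 P can be below detection for every construct. Harvesting then, even to avoid toxicity, risks four blanks. To enlarge the integral, allow more time and renew expression, which largely fades after a week.

1. On day 0, mix pathway and P19 strains equally, each at OD600 0.5. Infiltrate and mark mature leaves of four- to five-week-old plants, with about ten biological replicates per construct and pathway-free controls.
2. **On day 5, re-infiltrate the same areas**, including controls, with identical mixtures from fresh cultures.
3. **On day 13, harvest.** Record damage, then weigh and freeze about 100 mg per sample.
4. Wash the ground tissue once in methanol and twice in ethanol, each for one hour at 55°C.
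5. Heat it for four hours at 100°C with 0.5 mL chloroform, 1.7 mL ethanol, 0.2 mL hydrochloric acid and methyl 3-hydroxyvalerate as internal standard.
6. Add 4 mL of 0.9 M sodium chloride and silylate some of the lower phase. Measure the ratio of m/z 189 (PHB derivative) to 203 (standard), calibrate against pure PHB and divide by tissue mass.
7. Rank only if the reference exceeds both the controls and the quantification limit.

Because P records past activity, a blank day-13 immunoblot does not disqualify a construct. Because r depends on enzyme abundance, yield can reflect stability as well as catalysis.

This schedule is workable but not a proven optimum, and the separate contributions of re-infiltration and waiting are unknown. Keep both unless your own pilot shows measurable polymer with less.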